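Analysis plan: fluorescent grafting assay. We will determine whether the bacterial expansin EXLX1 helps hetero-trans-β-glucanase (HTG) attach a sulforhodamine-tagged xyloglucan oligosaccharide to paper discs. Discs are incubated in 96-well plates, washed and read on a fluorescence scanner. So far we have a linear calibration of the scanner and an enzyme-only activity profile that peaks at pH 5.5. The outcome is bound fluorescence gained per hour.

The expansin effect will be estimated separately at pH 4.5, 5.5, 6.0 and 6.8, with at least three expansin wells and three matched-buffer wells at each. Testing only at 5.5 risks a false negative, because stimulation can disappear at HTG's optimum while being strongest near 4.5 and moderate at 6–6.8. All discs will be scanned after equilibration in one common buffer. After subtracting inactivated-enzyme blanks, we will report rate ratios and differences for each pH. Evidence for this pattern is limited, so no pH is presumed best.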